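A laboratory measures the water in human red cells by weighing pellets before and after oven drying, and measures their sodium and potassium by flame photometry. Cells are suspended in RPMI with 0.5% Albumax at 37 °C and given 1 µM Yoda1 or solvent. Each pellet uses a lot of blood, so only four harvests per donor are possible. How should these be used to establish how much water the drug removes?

Red cell water follows net solute content, so pellets dry out only as potassium loss exceeds sodium gain.

Define W = (wet mass − dry mass)/dry mass, corrected for trapped medium. At constant external osmolarity, ΔW is roughly proportional to ΔNa + ΔK, where each difference is treated minus solvent and ions are expressed per dry mass.

Opening PIEZO1 admits sodium, making ΔNa positive. It also admits calcium, which opens Gardos channels and drives ΔK negative. In saline with 2 mM calcium, potassium loss dominates within 30 minutes. In RPMI/Albumax, detectable water loss takes about 6 hours, probably because calcium is only 0.42 mM. Harvests confined to the first 3 hours would therefore give ΔW near zero despite active drug.

It follows that the four harvests belong near 0.5, 3, 6 and 24 hours, each with its own solvent control. Reserve a little blood for a half-hour fragility check in the calcium saline as a positive control.

This reasoning cannot predict the exact onset, and supporting measurements are few, so verify it with your first donor.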